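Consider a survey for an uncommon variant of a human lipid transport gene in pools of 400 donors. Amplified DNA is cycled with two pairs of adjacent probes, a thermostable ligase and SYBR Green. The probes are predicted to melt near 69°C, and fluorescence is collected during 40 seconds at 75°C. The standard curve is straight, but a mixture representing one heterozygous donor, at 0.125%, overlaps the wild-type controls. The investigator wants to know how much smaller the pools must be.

Shrinking the pools now would mistake adjustable background for a fixed limit. Ligase apparently joins probes falsely during fluorescence collection, even 5–10°C above their predicted melting temperatures, and ten surplus seconds can roughly triple the detection and quantification limits. First reduce that hold to the shortest the cycler reads reliably. Shorten one probe per strand to melt at 65–67°C, leaving its neighbour at 69–70°C. Because the mechanism is inferred from limited evidence, repeat the standards with about 25 wild-type controls before deciding on pool size.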